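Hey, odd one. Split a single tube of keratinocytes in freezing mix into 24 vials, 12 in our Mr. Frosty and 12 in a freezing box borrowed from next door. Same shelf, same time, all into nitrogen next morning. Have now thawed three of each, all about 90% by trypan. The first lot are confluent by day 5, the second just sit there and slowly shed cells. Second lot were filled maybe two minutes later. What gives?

I'd suspect the borrowed box cooled at the wrong rate. Even containers meant to give 1°C per minute can differ widely, depending on insulation and thermal mass. Two extra minutes in DMSO shouldn't matter, and trypan only shows intact membranes, so injured cells can score 90%, then stall and die over days. Rule out the simple explanations too:

1. The box wasn't set up properly. An alcohol type may have had missing or old isopropanol, while a foam type may have lacked its metal ring or a seated lid. Inspect it, ask next door, and replace what's missing.
2. It started too cold. If it came out of a freezer, let it reach room temperature next time.
3. It's just a storage box. Check the model, since ordinary boxes won't reliably give 1°C per minute.

Before reusing it, run both containers, loaded as before, with a logging thermocouple in a dummy vial of freezing mix. Going from minus 10 to minus 40°C should take about 30 minutes. If the box is much faster, replace it or add insulation and measure again. Matching curves would point instead to that lot warming during transfer to nitrogen.

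Meanwhile, expand one of your nine good vials and rebank early using the Mr. Frosty. If you need the suspect vials, plate them densely on collagen with 10 µM Y-27632 for the first day or two, but keep the survivors out of key experiments.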